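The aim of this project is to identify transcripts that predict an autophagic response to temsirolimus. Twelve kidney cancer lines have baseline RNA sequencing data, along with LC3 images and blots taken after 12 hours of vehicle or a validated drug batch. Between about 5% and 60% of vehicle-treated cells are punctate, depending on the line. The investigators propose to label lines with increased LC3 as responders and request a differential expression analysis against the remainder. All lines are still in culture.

Response labels will be verified before any expression model is fitted. In lines with rapid basal turnover, temsirolimus can reduce LC3 by hastening autophagosome clearance. The proposed rule would place such responders among the nonresponders, and the resulting gene list could merely describe baseline autophagy.

We will establish each line's direction of change in three independent experiments comparing vehicle, drug, 40 µM chloroquine and the combination, at matched density and with viability monitoring. Direction will not be inferred from baseline alone, because support for the decrease is limited.

A line will count as a responder, whichever way LC3 moves with drug alone, when LC3-II/actin is reproducibly higher with the combination than with chloroquine alone. Any decrease must be prevented by chloroquine, and phospho-S6/total S6 must be lost with drug alone. Punctate percentages will be secondary because they saturate under blockade. Lines with substantial death, no chloroquine accumulation or conflicting readouts will remain unclassified pending retesting.

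Labels will then be locked, and expression will be compared with the baseline punctate fraction as a covariate. With twelve lines, findings will be exploratory.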